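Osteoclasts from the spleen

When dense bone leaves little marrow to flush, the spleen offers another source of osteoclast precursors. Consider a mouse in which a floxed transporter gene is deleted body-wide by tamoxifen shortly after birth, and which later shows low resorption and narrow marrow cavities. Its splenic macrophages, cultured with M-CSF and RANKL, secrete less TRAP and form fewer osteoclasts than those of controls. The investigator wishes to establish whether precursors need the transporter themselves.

These cultures cannot settle the matter, because the cells differ in both genotype and past environment. Blood formation often shifts to the spleen when marrow space shrinks, and altered circulating signals may change precursor responsiveness. Such influences can survive equal seeding in defined medium and could account for the full deficit.

The remedy is to induce deletion after isolation. Splenic macrophages are prepared from tamoxifen-naive floxed animals, with and without CreERt2. Each preparation is divided between vehicle and 4-hydroxytamoxifen, initially 300 nM for 72 hours. Once viability and loss of the target have been verified, RANKL is added and the measurements are repeated. The estimate is:

Intrinsic effect = (treated − vehicle) in Cre-positive cells − (treated − vehicle) in Cre-negative cells.

A deficit resembling the original supports a requirement within precursors. A narrow confidence interval around zero favours action elsewhere, although the assay can miss roles in earlier progenitors or roles needing signals absent from culture. Evidence for carry-over comes from marrow and one gene family, so this comparison is also the way to check its importance in spleen.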